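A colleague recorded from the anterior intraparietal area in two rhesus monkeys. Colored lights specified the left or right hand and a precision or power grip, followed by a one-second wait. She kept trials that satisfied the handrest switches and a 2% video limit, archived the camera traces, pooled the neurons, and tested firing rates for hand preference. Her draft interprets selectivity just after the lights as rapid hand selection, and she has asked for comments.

The draft treats accepted trials as motionless, but the 2% limit only caps movement size. A smaller finger twitch that follows one instruction could generate the same selectivity through motor commands or feedback. Pooling would then let one monkey's habit pass for a property of the area.

I would return to the archived traces before making this claim. Subtract pre-cue values from each hand's luminance and centroid. Within each monkey's accepted trials, run cross-validated linear discriminant analysis to predict the instructed hand throughout the cue and wait, using label shuffles as the benchmark. Repeat for grip to learn whether that comparison is affected too.

Then separate the neurons by monkey and align their tuning with the traces of each hand. The selection claim should rest on early tuning in a monkey whose motion decodes at chance. Where motion is predictive, the draft should say that the tuning may be movement-related, without claiming that the cause is proven. It should also acknowledge that cameras miss isometric contraction, which requires electromyography.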